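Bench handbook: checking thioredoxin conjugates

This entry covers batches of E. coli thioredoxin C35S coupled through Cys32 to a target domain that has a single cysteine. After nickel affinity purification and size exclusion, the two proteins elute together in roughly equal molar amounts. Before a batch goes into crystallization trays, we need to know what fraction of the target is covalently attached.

Use ordinary N-ethylmaleimide (NEM) blocking and accept the nonreducing gel value. Such gels undercount linkage when a nearby buried cysteine escapes NEM and breaks the bond during unfolding, but C35S has removed that cysteine.

1. Incubate with 20 mM NEM for 10 minutes at room temperature to cap uncoupled protein.
2. Heat equal portions in reducing and nonreducing SDS buffer at 95°C for 5 minutes, and run both, because the reduced lane measures total target.
3. Report 1 − (nonreduced target monomer intensity ÷ reduced target monomer intensity), because linked target leaves the monomer band.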